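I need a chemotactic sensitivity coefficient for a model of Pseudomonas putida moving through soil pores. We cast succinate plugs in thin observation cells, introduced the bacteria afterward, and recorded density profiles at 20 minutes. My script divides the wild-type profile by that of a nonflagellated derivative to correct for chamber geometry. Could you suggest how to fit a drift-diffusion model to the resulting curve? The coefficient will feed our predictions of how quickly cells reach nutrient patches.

Change the denominator before fitting anything. Nonflagellated cells can leave a vacant zone beside the plug before their density levels off, probably because loading leaves stagnant liquid that only swimmers cross promptly. Dividing by those tiny counts creates a peak that your model will read as strong chemotaxis, making predicted arrival too fast.

1. Collect 20-minute profiles for wild type with buffer and, ideally, a swimming receptor mutant unresponsive to succinate. Use about four plugs each.
2. Measure from the physical gel boundary in bins of at most 10 µm, and normalize each profile to its far plateau.
3. Confirm that the swimming controls are about flat, then divide the test profile by one of them.
4. Fit that curve with your model evaluated at 20 minutes, using independently measured random motility and the calculated succinate field. Refit plug by plug to gauge uncertainty.

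The gap is documented only narrowly, in E. coli, so check your own chamber. Around a buffer plug, your nonflagellated cells and cell-sized beads should both show it immediately.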